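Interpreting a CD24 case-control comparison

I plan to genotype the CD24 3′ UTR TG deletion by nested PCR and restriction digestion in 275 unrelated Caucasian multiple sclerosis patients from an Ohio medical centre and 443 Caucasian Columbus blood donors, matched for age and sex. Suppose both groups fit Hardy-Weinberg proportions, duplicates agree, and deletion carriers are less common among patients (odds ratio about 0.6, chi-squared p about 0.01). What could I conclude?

Agreeing duplicates and Hardy-Weinberg proportions in both groups support the genotyping, and a p value near 0.01 is reasonable evidence for a single variant chosen in advance. Your figures imply a 95% confidence interval of roughly 0.4 to 0.9, so the direction of the association is clearer than its size.

Could ancestry explain it? Caucasian is a broad label, multiple sclerosis is more common in people of northern European descent, and Hardy-Weinberg agreement would not reveal a modest imbalance. To size this up, suppose that 20% of donors carry the deletion. An odds ratio of 0.6 means about 13% of patients do, a gap of roughly four percentage points in allele frequency. Even if the share of northern European ancestry differed between your groups by a substantial 20 points, the deletion's frequency would have to differ by about 20 points between the ancestral populations to create that gap. Most variants at this frequency differ by only a few points across Europe, with large differences occurring at unusual loci such as lactase and HLA. CD24 lies on the opposite arm of chromosome 6 from HLA, and both your groups come from the same region. Ancestry might shift the estimate slightly, but it is unlikely to produce the association.

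You could conclude that carrying the CD24 3′ UTR TG deletion is associated with about 40% lower odds of multiple sclerosis in this population. Report the genotype counts, odds ratio and confidence interval. As with any first association, it merits independent replication, and the result is consistent with a protective effect of the deletion or a variant closely linked to it.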